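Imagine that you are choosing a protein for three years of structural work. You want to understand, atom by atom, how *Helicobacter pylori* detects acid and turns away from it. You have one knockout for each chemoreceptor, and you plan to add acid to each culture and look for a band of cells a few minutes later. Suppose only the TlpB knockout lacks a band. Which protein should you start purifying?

Most of you want TlpB. But that knockout flees a point source of acid within seconds, so you would spend three years on a receptor the cell can escape without. In fact, every single chemoreceptor knockout in this species flees. In strain PMSS1, it takes the loss of both TlpA and TlpD to abolish escape. Your plan misleads you twice, because the band points to a dispensable receptor and the single knockouts conceal a redundant pair.

So choose your protein at the microscope. Let 100 mM HCl seep from a microinjection needle into swimming cells, starting at 30 hPa. Film from about five seconds before insertion to twenty seconds after, and divide the number of swimming tracks by the starting count. Responders mostly empty the field in about ten seconds. Run wild type, nonchemotactic ΔcheW, the singles and the doubles together.

Expect the double lacking TlpA and TlpD to linger while wild type leaves. When it does, put those two proteins on your purification list.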